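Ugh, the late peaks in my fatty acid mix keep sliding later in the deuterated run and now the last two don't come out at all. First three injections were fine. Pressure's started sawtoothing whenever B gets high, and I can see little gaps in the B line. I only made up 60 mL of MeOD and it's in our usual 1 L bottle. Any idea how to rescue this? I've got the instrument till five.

Your B line is almost certainly drawing air. In a 1 L bottle, 60 mL is less than a centimetre deep, so a few runs can uncover the inlet filter. The pump then delivers too little B, and your last two fatty acids are probably still on the column.

Stop the flow and pour the MeOD into a clean, dry 50 or 100 mL bottle, or a covered measuring cylinder, with the filter fully submerged. Open the purge valve and prime B until the bubbles are gone, usually 5 to 10 mL, using a syringe if it won't pull. Collect that cleanly in case you need to reuse it.

Close the valve and run high B for ten minutes. Steady pressure and the missing acids eluting confirm the diagnosis. Re-equilibrate, inject the mix and compare with your first three runs, then repeat anything acquired after those. Allow about 45 minutes for all this.

If gaps persist, tighten the inlet fittings and try without the filter, which may be blocked. Sawtoothing without gaps suggests trapped air or a sticking check valve, so purge with isopropanol, then flush that out thoroughly.

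Measure what's left and run priority samples first, keeping 10 mL spare. If you're short, ordinary acetonitrile as B preserves the exchange, though you'll need to rerun the mix for retention times.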